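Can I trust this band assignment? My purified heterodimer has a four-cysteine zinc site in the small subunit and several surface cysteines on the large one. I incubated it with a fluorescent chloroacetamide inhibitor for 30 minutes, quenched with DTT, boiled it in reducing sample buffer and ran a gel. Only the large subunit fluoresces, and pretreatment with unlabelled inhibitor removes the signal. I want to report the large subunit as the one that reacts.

A band identifies the original target as long as the label stays on the residue it first hit. Yours does, so go ahead and report the large subunit.

Assignments become doubtful with probes that attach through a disulfide, such as rabeprazole analogues at zinc sites. Free thiols can then detach the label or shuttle it between subunits. In that case you keep N-ethylmaleimide present during a labelling period of only minutes, capping free cysteines while zinc largely protects its own.

A chloroacetamide, however, alkylates cysteine to give a stable thioether, which does not undergo thiol-disulfide exchange. That fits with your signal surviving boiling in reductant. Labelling first and quenching afterwards was the right order. Capping thiols beforehand could block the very cysteine your inhibitor targets.

Show the fluorescence scan beside a total protein stain to establish band identity and equal loading, and include the competition lane as evidence of specificity. If you also want the residue, digest the labelled protein, locate the adduct by tandem mass spectrometry and confirm it with a point mutant.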